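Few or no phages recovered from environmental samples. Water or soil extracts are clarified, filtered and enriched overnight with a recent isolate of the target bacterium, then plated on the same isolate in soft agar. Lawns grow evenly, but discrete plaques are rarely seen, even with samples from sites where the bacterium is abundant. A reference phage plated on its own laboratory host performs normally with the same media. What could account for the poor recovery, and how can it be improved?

The likeliest cause is that the single isolate is susceptible to few of the local phages. The reference phage shows that the media work for that pair, but does not test your host or sample processing.

- Host range may be too narrow. Enrich separately on five to ten diverse isolates, including some from the sampled sites and a laboratory strain, and spot every enrichment on every host.
- Phages may be lost during processing. Shake soil in SM buffer for an hour or overnight in the cold, centrifuge, and use 0.45 micron PES filters. Alternatively, enrich before filtering.
- Phages may be scarce or adsorb poorly. Mix 50 ml of sample with equal double-strength broth, add 1 to 5 mM calcium and magnesium, and enrich twice with actively growing cells near their natural temperature.
- Plaques may be too small to see. Try 0.3 to 0.4% agarose overlays with fewer cells, and inspect early and after 48 hours.

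To separate these quickly, spike a sample with a known amount of reference phage and titre it on its own host before and after processing. Poor recovery implicates handling, while good recovery points to the isolate or enrichment. If a host panel also fails, concentrate a litre of water by ultrafiltration or try sewage, and dilute any clearing to single plaques to confirm it is phage. If a zone fades on dilution without giving plaques, try the dilutions on other hosts before discarding it, since a phage can sometimes multiply in broth on a strain where it cannot form plaques.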